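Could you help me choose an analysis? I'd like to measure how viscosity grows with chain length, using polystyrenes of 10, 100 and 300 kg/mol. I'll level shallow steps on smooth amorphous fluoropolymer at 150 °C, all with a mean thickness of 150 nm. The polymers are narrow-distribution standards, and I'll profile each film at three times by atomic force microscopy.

A broad spread of chain lengths would ordinarily be the concern, but your standards remove it.

I'd look instead at the part of the model that is usually chosen without testing. If it is wrong, the fit makes up the difference with whatever remains adjustable. Animal trackers meet this when they impose Gaussian scatter on movement data: unable to accept outliers, their model invents switches in behaviour.

Your untested choice would be the slip length at the substrate, and the adjustable quantity is viscosity. Set slip to zero, and sliding is reported as easier flow. Your shortest polymer would read about 1.6 times too low, and the others roughly seven to eight times, so you would underestimate how steeply viscosity rises.

A single small allowance won't fix this. In this system, tens of nanometres is right only for short chains, about 30 nm at 10 kg/mol. Expect 280 nm at 100 kg/mol and then a plateau of 300–350 nm, whose scale is monomer size times the number of monomers between entanglements.

For each polymer, anneal a matching film on bare silicon alongside. Fit it with zero slip to get surface tension over viscosity, and build your viscosity curve from those values. Then fix that ratio and the measured thicknesses, and fit only the slip length to each fluoropolymer profile.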